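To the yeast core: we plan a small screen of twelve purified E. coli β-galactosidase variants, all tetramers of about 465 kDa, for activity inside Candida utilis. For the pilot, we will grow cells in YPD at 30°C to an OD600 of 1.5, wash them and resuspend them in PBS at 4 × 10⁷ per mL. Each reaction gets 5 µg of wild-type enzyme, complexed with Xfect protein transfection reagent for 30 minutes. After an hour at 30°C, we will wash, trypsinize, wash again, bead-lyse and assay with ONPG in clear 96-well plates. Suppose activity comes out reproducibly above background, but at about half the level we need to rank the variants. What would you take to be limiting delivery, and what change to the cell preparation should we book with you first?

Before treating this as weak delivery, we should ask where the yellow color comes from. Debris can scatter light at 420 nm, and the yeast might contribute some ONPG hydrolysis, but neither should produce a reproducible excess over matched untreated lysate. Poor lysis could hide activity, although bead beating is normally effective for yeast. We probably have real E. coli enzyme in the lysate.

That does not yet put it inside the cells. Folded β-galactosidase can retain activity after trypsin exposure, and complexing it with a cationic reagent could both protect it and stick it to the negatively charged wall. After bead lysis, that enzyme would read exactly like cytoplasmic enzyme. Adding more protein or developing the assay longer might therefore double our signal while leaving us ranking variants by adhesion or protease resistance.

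We therefore need a change that raises entry, and a way to see that it has. Does the size of the cargo oblige us to remove the wall? A 465 kDa tetramer makes exclusion plausible, but a weak signal under one set of conditions does not locate the barrier. We have tried only one buffer and one harvest density, and both can be changed without making the cells fragile.

Argument takes us no further, and the rest comes from limited experimental evidence on Xfect in yeast. Stripping the wall brings no clear gain, even for this enzyme. What helps in Candida utilis is replacing PBS with a salt-free, mildly acidic buffer and using younger cells, which together raise activity some two- to threefold. The reason is unsettled, and our strain may respond differently.

I would take the suspension buffer as the main limit. We should book intact cells harvested from YPD below an OD600 of 1, washed and resuspended at the same density in salt-free 10 mM MES, pH 6.0, with our present preparation as the comparison. To check that any gain is internal, we can briefly inactivate surface enzyme on an aliquot with 50 mM citrate, pH 4.0, return it immediately to PBS and image with a permeant fluorogenic substrate. The rim should fade while the interior stays bright.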